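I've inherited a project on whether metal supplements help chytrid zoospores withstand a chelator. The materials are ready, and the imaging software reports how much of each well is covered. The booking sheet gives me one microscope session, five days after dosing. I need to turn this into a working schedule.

What would a nearly bare well tell me at that session? Its spores could be dead, or the metal could have kept them alive but stalled. Coverage would look the same, so I need a second booking after they have had a chance to recover.

I'll prepare solvent, metal, chelator and combination wells in duplicate from three separate harvests, with metal present from the beginning. After the first pictures, I'll change every well to medium without either additive, making sure I keep the spores. Four days later I'll take matching pictures and look for real sporangia.

My number for each session is coverage with both compounds minus coverage with chelator alone. That comparison only works if both get the same medium change, since spores may bounce back unaided. A gap that opens only afterward means the metal preserved their capacity to recover.

I can't assume my species does this, so I'll try several chelator doses. Equal regrowth calls for more, and no regrowth calls for less. Rescue alone won't identify the chelator's target.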